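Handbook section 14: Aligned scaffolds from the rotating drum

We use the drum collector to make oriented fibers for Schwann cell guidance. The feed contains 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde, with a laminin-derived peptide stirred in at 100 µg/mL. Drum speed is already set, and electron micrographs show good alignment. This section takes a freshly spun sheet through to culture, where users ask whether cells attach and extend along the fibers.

The first liquid to touch a cured sheet must be 1 M NaOH. Curing stabilizes the fibers but leaves the peptide free to escape. A sheet washed first in water or medium looks normal, yet ends up holding cells no better than plain PVA.

1. Cure promptly in HCl vapor for two minutes in the hood. Store under vacuum to keep the sheet dry.
2. Place it directly in 1 M NaOH for 12 hours at room temperature. This retains the peptide without separate coupling and preserves fiber diameter and pore size. Wear gloves and goggles because the bath is corrosive.
3. Wash in culture medium until the pH stays at the fresh medium value, since leftover alkali harms cells.
4. Mount pieces in eight-well plates and expose them to UV for 12 hours to disinfect them.
5. Equilibrate in DMEM for 6 hours at 37 °C, then seed 30,000 to 100,000 cells in 500 µL per well.
6. After a few hours, shake at 50 rpm for 10 minutes and count attached and floating cells. Shaking matters because most cells cling weakly even to plain PVA. Include NaOH-treated, peptide-free pieces, as alkali itself can change adhesion.
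7. Validate retention with a fluorescent peptide batch. Measure sheet and liquid over 24 hours in water or NaOH, then give the treated pieces another day in water, when little should escape. Dyes respond to pH, so use matched standards and a dye-only alkali control.
8. Test extracts for toxicity from residual aldehyde. Any quench belongs after step 2, so that it cannot wash out the peptide.

These conditions have not been optimized, the mechanism is unknown, and retention over weeks is untested. For whole proteins, alkali-sensitive peptides or polyester fibers, consider coating or coupling after washing.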